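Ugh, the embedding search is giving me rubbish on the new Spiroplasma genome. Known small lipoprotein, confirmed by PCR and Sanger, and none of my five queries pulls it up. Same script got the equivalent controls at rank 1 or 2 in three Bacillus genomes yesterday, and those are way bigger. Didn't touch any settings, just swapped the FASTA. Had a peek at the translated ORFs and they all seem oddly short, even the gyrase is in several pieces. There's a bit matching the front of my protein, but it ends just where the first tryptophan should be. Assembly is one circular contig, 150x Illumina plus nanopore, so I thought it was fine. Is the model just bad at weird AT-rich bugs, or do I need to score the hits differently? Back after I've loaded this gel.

Your ORFs were almost certainly translated with the wrong genetic code. Spiroplasma uses translation table 4, where TGA encodes tryptophan, while the Bacillus setting, table 11, reads it as a stop. That explains both the fragmented gyrase and your protein ending at its first tryptophan. The model has only seen fragments, so leave the scoring alone, and there's no reason to suspect the assembly.

Call the ORFs again from the nucleotide FASTA, using -g 4 in Prodigal, -table 4 in EMBOSS getorf or --gcode 4 in Prokka. Retranslating the old coordinates won't work, because the boundaries are wrong too. If your script finds ORFs itself, remove TGA from its stop list and also set table=4 in the translation step.

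Before embedding, check that GyrA is one protein of roughly 800 to 900 residues and that your lipoprotein matches the table 4 translation of your Sanger sequence. Then regenerate the embeddings and index under new filenames, so cached fragments can't creep back in.

If the lipoprotein is missing from the new ORFs, lower the minimum length or use getorf, since gene predictors often skip small genes. If it's intact but ranks poorly, trim the signal peptides from queries and candidates, and cross-check with phmmer. It's worth making the genetic code a required argument, as Mycoplasma will catch you the same way.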